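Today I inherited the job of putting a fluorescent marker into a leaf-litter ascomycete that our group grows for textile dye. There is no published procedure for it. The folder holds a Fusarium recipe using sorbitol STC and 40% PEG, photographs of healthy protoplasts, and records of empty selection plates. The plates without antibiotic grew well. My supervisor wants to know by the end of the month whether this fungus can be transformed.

A quick verdict of "untransformable" would blame the fungus for what may be a failure of one buffer. Growth without antibiotic tells me that the protoplasts survive, but says nothing about DNA uptake. The sugar in the STC and PEG can make the difference between empty plates and a usable yield.

I will make three buffers, each with 50 mM Tris-HCl (pH 8.0), 50 mM CaCl₂ and 200 g/L of mannitol, sorbitol or sucrose. The mannitol will need warming. In each I will prepare PEG4000 at 20%, 40% and 60%, because even the right sugar can look useless at the wrong PEG concentration. Triplicates bring that to 27 tubes, sharing one protoplast batch, one DNA dose and one plating medium. Sucrose is only 0.58 M at that weight, so I will add a 1.10 M set to match the others.

Transformant counts will decide, with PCR and fluorescence as confirmation. Mannitol is the first choice for Ilyonectria, but plenty of fungi do well in the other two, so here it is only a candidate.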